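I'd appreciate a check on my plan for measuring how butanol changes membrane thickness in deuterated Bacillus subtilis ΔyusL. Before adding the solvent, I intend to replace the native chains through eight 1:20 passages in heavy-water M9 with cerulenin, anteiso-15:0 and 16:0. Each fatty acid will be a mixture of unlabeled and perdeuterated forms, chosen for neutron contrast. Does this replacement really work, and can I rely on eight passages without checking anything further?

Yes, it works. In your strain and medium, the two supplied fatty acids end up as the only ones detectable, and mixtures of their unlabeled and perdeuterated forms work too. Eight passages is also a sound budget. The reported range for clearance together with adaptation is five to eight, well beyond the two that simple dilution suggests.

The count alone cannot certify a batch, though. You need GC/MS and growth records, or you could mistake a difference between preparations for an effect of butanol.

Begin without inhibitor, passing cells 1:100 through 0%, 50% and 90% D2O at 37°C in M9 containing 2% unlabeled glucose and 5 mM L-tryptophan. Meanwhile, titrate your cerulenin lot so that it arrests unfed cells and lets fed ones grow.

Next, supplement the 90% medium with 10 g/L fatty-acid-free BSA, 8 mg/L each of anteiso-15:0 and 16:0, and freshly made cerulenin at 50 µg/mL or your titrated dose. These cultures will grow more slowly than untreated ones. Let each reach an OD600 of 0.8–1.0 before its 1:20 transfer. Keep an inhibited companion culture with no fatty acids. Should it grow, redo the titration with fresh drug and restart the series.

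Fix an acceptable level for the native chains you are not supplying. Measure them by GC/MS in the starter and at every transfer, and write down each regrowth time. The companion cannot replace these measurements, because cells can make some lipid without making enough to grow. If either composition or growth falls short, add passages and keep measuring. Examine a medium-plus-BSA blank for any chain that refuses to disappear.

Work out the isotope content from the harvested cells as well, since chains fed in equal amounts do not take equal shares of the membrane.

As soon as native chains are within your limit and regrowth times have leveled off, harvest and divide that batch between butanol and control samples.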